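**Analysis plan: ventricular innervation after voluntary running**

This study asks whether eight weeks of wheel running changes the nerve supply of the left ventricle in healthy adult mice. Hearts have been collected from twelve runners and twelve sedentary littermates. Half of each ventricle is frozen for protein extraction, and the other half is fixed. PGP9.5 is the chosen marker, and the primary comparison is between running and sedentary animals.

The primary outcome will be fiber area divided by myocardial area in matched sections, averaged per heart and expressed relative to sedentary controls. Only PGP9.5-positive fibers outside troponin T-positive myocytes will count, with tyrosine hydroxylase staining as confirmation and myocyte size reported alongside.

Neither blots nor whole-field intensity will represent innervation, because cardiomyocytes make roughly three quarters of myocardial PGP9.5 (UCHL1) even without injury, swamping changes in nerves. That share is provisional and untested after exercise. Checking it would require denervated or cardiomyocyte-specific knockout hearts.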